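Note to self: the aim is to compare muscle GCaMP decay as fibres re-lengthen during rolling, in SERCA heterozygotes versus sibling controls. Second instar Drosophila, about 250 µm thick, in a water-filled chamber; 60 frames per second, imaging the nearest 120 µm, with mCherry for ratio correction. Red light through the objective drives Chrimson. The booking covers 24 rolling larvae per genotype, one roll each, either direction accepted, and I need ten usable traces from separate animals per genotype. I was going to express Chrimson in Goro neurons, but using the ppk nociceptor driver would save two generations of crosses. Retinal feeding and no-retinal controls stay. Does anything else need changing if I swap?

The light first crosses the body wall, where ppk dendrites lie just beneath the cuticle. Reaching Chrimson should therefore be easy, and these neurons can drive rolling. A lower response rate would cost time without reducing the sample, since the booking counts rolling larvae.

But the imaging light lands there too. Chrimson responds to the wavelengths used for GCaMP and mCherry, so superficial nociceptors might trigger rolling or adapt before the red pulse. No-retinal controls would not reveal that, because their channel is largely inactive.

Where does a fibre go once rolling starts? The larva holds a C-shaped bend while rotating about its long axis. Each fibre shortens as it travels towards the inside of the bend and re-lengthens as it travels away. With the bend lying flat in the chamber, those journeys occur on opposite faces of the animal, and 120 µm covers only the nearer half. Depending on rotation relative to the bend, a roll could show mostly shortening, with the wanted decay hidden on the far side.

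Does accepting either direction solve that? Not necessarily, because leftward and rightward rolls can be mirror images that present the same phase to the objective. Even an equal mixture of favourable and unfavourable rolls gives only about twelve traces from 24, before losses to movement.

The driver could alter that mixture. Goro activation enters downstream of the sensory map, whereas light from one side may stimulate nociceptors unevenly and supply a directional cue. The resulting bias might help, or might leave almost no visible relaxation. Neither mCherry correction nor 60 frames per second recovers a fibre outside the imaged depth.

Make the swap conditional on a short pilot of about a dozen retinal-fed ppk larvae in the actual chamber, under full imaging illumination. Count those with a fibre trackable throughout re-lengthening, which also captures losses from premature activation. If comfortably more than half qualify, use ppk. Otherwise, spend the two generations on Goro.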